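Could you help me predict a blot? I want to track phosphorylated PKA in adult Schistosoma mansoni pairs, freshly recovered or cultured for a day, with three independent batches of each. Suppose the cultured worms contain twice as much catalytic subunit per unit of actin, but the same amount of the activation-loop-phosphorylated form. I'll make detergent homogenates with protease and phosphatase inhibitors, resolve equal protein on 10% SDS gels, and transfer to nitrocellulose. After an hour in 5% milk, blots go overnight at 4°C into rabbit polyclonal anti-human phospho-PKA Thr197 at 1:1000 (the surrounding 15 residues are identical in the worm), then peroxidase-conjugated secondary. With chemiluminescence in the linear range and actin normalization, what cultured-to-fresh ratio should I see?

The straightforward prediction is a ratio of about 1. The antibody reports the phosphorylated activation loop, and you have stipulated equal amounts of that form per unit of actin. The identical surrounding sequence gives good reason to expect recognition of the worm subunit, at roughly 40 kDa.

What could undo this is binding to the unphosphorylated subunit, since the cultured worms have much more of it and a polyclonal contains a mixture of specificities. To push the ratio towards 2, however, the antibody would have to recognize both forms nearly equally. Phospho-specific polyclonals are normally purified to favour the phosphopeptide strongly, and this site is usually highly phosphorylated in cells. As a rough illustration, if the fresh subunit were 80% phosphorylated and cross-reactivity were as high as 5%, the ratio would rise only to about 1.06, which is within ordinary blot scatter.

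Milk blocking is also unlikely to shift it. Casein can raise background or weaken the signal with some phospho-antibodies, but it would do so in both sets of lanes, and your detection is in the linear range.

The simple prediction holds, so expect a cultured-to-fresh ratio near 1.0, with some variation among the three batches. The phosphorylated fraction has halved in culture, but that would appear only if you also probed for total catalytic subunit, which would give a ratio near 2.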